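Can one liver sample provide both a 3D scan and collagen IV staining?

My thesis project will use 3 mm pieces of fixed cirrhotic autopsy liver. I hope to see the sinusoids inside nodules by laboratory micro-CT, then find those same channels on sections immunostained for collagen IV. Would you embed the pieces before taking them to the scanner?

Embed just one for now. With no optimization, you would see broad architecture in wax and have few fine landmarks to match. Trim it to a narrow core, scan for hours or days, correct the drift and use phase retrieval. Then hold the result against a stained section, since performance isn't consistent between labs.

Your alternative is freeze-drying, which, perhaps surprisingly, leaves collagen IV staining specific. Sinusoids and some nuclei become visible with no contrast agent, although the improvement over basic wax scans is a visual judgment.

Begin with 24 hours in 9.5 mL of 4% formaldehyde plus 0.5 mL of glacial acetic acid. Follow with a wash and 50, 60, 70, 80, 90, 96 and 100% ethanol, for 30 minutes apiece. Freeze rapidly in liquid nitrogen and lyophilize for 24 hours. Scan the dry piece at roughly 0.7 µm, and only then rehydrate, embed and immunostain.

Expect to lose about a third of the length, though so few pieces underlie that number that you should measure yours. Embed first if your pilot shows the channels. Otherwise, dry first, provided a neighboring piece matches its sections better.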